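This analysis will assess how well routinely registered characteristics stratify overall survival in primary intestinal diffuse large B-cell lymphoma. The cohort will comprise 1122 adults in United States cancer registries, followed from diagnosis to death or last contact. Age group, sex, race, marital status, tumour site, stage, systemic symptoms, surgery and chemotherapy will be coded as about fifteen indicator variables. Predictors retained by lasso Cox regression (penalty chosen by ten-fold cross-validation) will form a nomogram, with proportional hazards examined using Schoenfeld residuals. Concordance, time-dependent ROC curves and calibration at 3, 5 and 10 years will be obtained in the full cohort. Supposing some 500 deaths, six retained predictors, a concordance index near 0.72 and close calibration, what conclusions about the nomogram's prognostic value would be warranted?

Because you will select, fit and score the model in the same patients, the first thing to weigh is how much of its performance could be fitted noise. About 500 deaths for fifteen candidate indicators gives over thirty events per parameter, and the lasso shrinks the coefficients further. My rough estimate of the optimism in concordance is 0.01, perhaps 0.02, whereas it would need to be around 0.05 or more to change your interpretation. A bootstrap that repeats the selection would quantify it, and I would expect a corrected value near 0.71. Close calibration is less informative, since a model usually agrees well with the data used to fit it.

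The other consideration is that surgery and chemotherapy are recorded after the survival clock starts. Patients who die very early or are too frail for chemotherapy are counted as untreated, so these indicators, if retained, partly reflect fitness and surviving long enough to be treated. Treatment generally begins within weeks, which is short against your horizons of three to ten years, and age and stage should carry much of the ranking regardless. This could flatter the treatment coefficients and add somewhat to concordance, but is unlikely to account for the overall stratification. A landmark analysis at about three months would show its size.

You would be warranted in concluding that routinely registered characteristics stratify overall survival moderately well, correctly ordering about 72% of comparable patient pairs, with little of that likely to be due to overfitting. Describe the figures as apparent performance in the development cohort, and expect similar discrimination in comparable US registry patients. They would not establish calibration in other settings, superiority to the International Prognostic Index, or the benefit of choosing a particular treatment.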